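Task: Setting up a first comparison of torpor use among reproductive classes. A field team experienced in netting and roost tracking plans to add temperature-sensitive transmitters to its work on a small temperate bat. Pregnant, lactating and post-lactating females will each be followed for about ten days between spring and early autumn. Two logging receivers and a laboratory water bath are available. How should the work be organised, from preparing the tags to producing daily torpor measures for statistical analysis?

Calibrate every tag, record skin and roost temperature continuously, and score all classes by one rule chosen in advance. Aim for eight to ten females per class, since the bat is the replicate. Class is confounded with season, so overlap classes wherever possible and record weather throughout.

- Choose tags with about three weeks of battery life, weighing under 5% of body mass with glue. Calibrate them shortly before use at roughly 5°C steps from 5 to 40°C against a certified thermometer, allowing readings to stabilise. Fit a curve to each tag's pulse interval and recheck any recovered tags.
- Record mass, forearm length and reproductive state, avoiding females close to birth. Clip between the shoulder blades and attach the sensor against the skin with surgical adhesive.
- Follow three or four bats at once, logging each at least every five to ten minutes. Keep one receiver at the main roost and move the other after bats that switch. Check reception daily, since tag frequencies can drift with temperature.
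- Put synchronised temperature loggers in the shade outside and, where accessible, inside roosts. Note rain and wind.
- Discard the first day, impossible jumps and records from loose or shed tags. Analyse the period from morning return to emergence, or midnight to midnight if the bat stays in, requiring about 90% coverage and never scoring gaps as warm.

I would define torpor as skin temperature below 28°C for at least 20 minutes, repeating the analysis at 25 and 30°C. If warm readings differ markedly among tags, use a cutoff 3 to 5°C below each bat's verified warm plateau instead. At cool sites, modal and pre-emergence readings can both be cold, especially in early-spring and post-lactating females, so using them as the reference can hide torpor and bias the class comparison. A workable, though unvalidated, alternative is each bat's 80th percentile of all readings minus 3°C. Check on every trace that the percentile falls among warm readings. Where it does not, report durations as lower bounds and see whether daily minima support the same class differences.

Produce one row per bat-day with torpor occurrence, duration, minimum temperature, degree-hours below the cutoff and hours monitored. Fit mixed models with class and ambient temperature as predictors and bat as a random effect, modelling occurrence and duration separately if zeros are common.

Run the first two bats through the entire process before tagging more, while faults are still cheap to fix.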